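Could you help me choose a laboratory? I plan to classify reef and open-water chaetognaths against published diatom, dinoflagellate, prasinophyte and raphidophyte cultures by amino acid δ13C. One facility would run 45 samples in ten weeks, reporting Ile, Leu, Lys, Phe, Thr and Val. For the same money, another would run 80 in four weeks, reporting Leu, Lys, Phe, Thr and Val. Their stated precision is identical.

The second quotation buys replication by measuring less about each animal. That can be a poor exchange in classification, because a variable that contributes modestly overall may be the only one dividing a particular pair of groups. Remove it, and even perfectly measured samples cannot be placed reliably between them.

In your case the variable is isoleucine, and the pair is diatoms and prasinophytes. Reef animals may resemble the former and open-water animals the latter, in which case you could have eighty results and still miss the habitat difference.

Use the first facility. Those two groups overlap when Ile is absent, even though it does not lead the main discriminant axis. Lys is more forgiving, since all four groups separate without it, so tell the analyst that Ile has priority. The finding comes from one library, and you can confirm it before paying: fit the cultures on each facility's panel, centring every sample on its own panel mean, and compare cross-validated errors for that pair. Then centre your chaetognaths over the same six as the cultures.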